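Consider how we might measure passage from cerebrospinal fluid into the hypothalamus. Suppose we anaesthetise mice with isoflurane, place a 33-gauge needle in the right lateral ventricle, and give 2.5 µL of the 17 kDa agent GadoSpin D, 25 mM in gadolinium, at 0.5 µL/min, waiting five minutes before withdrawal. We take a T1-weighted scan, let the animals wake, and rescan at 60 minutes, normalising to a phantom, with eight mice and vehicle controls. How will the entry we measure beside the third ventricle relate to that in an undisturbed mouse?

I first wonder whether the infusion could push tracer into tissue. Its rate exceeds mouse CSF production, roughly 0.1–0.35 µL/min, but it lasts only five minutes and adds 2.5 µL to a total of roughly 35–40 µL, with an open outlet through the aqueduct. I would expect a modest, brief pressure rise.

To create otherwise absent entry, that pressure would have to breach a barrier. Yet most third-ventricle ependyma lacks sealing tight junctions and already admits molecules of this size. Diffusion alone should carry a 17 kDa agent a few hundred micrometres in an hour. The tighter tanycyte lining near the median eminence is remote from the needle and unlikely to rupture. Forced entry should therefore be a minor contribution.

Anaesthesia also alters CSF movement, but the mice are awake for much of the interval, so I expect it to shift the amount somewhat without changing the route. Finally, bright ventricular fluid can spill into adjacent voxels, and concentrated gadolinium gives a nonlinear signal that a phantom won't correct. That matters mainly at the wall, so I would measure at least a voxel away.

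I expect the measured entry to be a reasonable reflection of what happens in an undisturbed mouse, with enhancement strongest beside the ventricle and fading into the hypothalamus. I would treat it as a semi-quantitative measure of passive access for a molecule of this size, remembering that the first scan already includes some entry.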